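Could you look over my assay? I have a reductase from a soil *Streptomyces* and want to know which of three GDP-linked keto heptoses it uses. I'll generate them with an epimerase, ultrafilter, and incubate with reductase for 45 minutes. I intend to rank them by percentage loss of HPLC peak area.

Rank nothing by loss, since consuming one epimer can deplete the rest despite ultrafiltration. That is established for one *Campylobacter jejuni* epimerase and filtration protocol, so check yours. Enzyme carryover is the likely, untested cause.

Follow product formation, starting within five minutes, against a control without reductase. Run the starting heptose separately, never adding epimerase. Products exclusive to the full mixture implicate the other two epimers without distinguishing them, so try a simpler mixture, made briefly with a more selective epimerase. List a heptose as a substrate only when you can trace a product to it.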